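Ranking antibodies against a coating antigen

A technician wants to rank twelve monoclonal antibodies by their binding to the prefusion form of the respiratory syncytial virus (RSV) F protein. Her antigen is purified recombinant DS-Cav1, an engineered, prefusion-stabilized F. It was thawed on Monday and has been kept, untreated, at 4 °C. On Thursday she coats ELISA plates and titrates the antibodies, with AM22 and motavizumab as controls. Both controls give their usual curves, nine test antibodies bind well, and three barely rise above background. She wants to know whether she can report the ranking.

Blaming the three weak curves on refrigeration would wrongly discard a usable experiment. That concern applies to unfixed RSV A2 particles, whose F refolds irreversibly and can lose nearly all its prefusion form in three days at 4 °C. Such particles need a timed harvest without sonication, followed by immediate use or carefully titrated formaldehyde fixation. This antigen, however, is engineered to stay prefusion, and the prefusion-specific AM22 binds it normally. The technician should subtract the blanks, fit the curves and report the ranking as usual, listing those three antibodies as weak binders.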